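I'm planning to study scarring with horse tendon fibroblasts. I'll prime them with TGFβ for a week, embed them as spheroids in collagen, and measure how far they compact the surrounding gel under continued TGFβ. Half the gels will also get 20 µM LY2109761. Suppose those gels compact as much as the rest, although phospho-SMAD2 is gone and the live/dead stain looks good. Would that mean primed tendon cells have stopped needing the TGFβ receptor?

Calling these cells receptor independent could credit them with something the drug is doing. In collagen-embedded clusters of TGFβ-preactivated human dermal fibroblasts, LY2109761 suppresses remodeling at 2 µM but stops doing so above roughly 10 µM. At 20 µM it drives remodeling through MEK–ERK, even with no TGFβ added. SMAD is silent and the cells are viable at both 2 and 20 µM, so neither of your checks would catch this. For horse tendon cells, treat it as a risk to test as follows.

1. Make threefold dilutions of about 20, 6.7, 2.2 and 0.74 µM. This matters most, because one high dose cannot reveal suppression at a lower one. Simply dropping to 10 µM is not a safe substitute.

2. Set up each dose with and without TGFβ. The 20 µM gels without TGFβ are especially informative.

3. Include vehicle gels with and without TGFβ, and match DMSO throughout at no more than 0.2%.

4. Add the inhibitor 90 minutes before TGFβ and measure compaction at 72 hours. Keep your SMAD and viability checks, but judge the doses by compaction.

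5. Compare each dose separately with its vehicle. If compaction falls at a low dose and returns at a high one, you have a rebound, and the failure at 20 µM is no evidence of independence. If inhibitor alone compacts the gel more than vehicle alone, the drug is stimulating the cells.

6. If nothing suppresses compaction, confirm SMAD blockade and widen the series before interpreting the result.

Then run your scarring experiment at a dose that reduces compaction without harming or stimulating the cells, and use the vehicle gels to report how complete that suppression is.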